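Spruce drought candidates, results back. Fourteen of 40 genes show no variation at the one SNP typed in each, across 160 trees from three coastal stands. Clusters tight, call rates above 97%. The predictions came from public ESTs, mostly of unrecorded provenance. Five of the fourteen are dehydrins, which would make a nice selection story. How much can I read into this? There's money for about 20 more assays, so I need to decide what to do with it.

You can read very little into it yet. One invariant SNP doesn't make an invariant gene, and 14 of 40 is an ordinary loss for EST predictions. Your data show only that the predicted allele is absent or rare (below about 1%) in these stands, assuming the assays can detect it.

Three explanations come well ahead of selection:

- The SNP was never real. Reopen the alignments and distrust alleles seen in one read or near read ends.
- It varies elsewhere. Public spruce ESTs span provenances and species, so check whether the alternative allele comes from a single library.
- It is a difference between paralogues. This is my best bet for the dehydrins, whose similar copies readily collapse in assemblies, so those five may share one artefact. Look for multiple hits in a spruce genome. A cluster in the heterozygous position is a strong sign, though a homozygous one doesn't clear it.

Do those free checks first, and don't simply order the next predicted SNP from each contig, as it will often fail for the same reason.

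I'd put roughly a third to a half of the money into Sanger sequencing the dehydrins and your other favourite genes in 8 to 12 trees across the stands, using copy-specific primers and including introns or UTRs. If you have seed, use megagametophytes. They are haploid, so double peaks expose paralogues immediately. Spend the remainder on assays for SNPs you have actually seen.

If the money can only buy assays, use SNPs already validated in your species from published arrays, even if that means changing genes.

Should the dehydrins prove nearly invariant along their length, that would be worth pursuing. You would need to show low diversity relative to other genes in the same trees, allowing for divergence from another spruce, as in an HKA test. Linking that to drought would also take phenotypes or drier stands. Meanwhile, go ahead with analysing the 26 variable genes.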